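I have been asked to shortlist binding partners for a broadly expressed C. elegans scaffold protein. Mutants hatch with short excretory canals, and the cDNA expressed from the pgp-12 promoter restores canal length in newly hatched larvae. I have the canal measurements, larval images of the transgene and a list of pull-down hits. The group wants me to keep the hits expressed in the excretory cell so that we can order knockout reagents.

The canals were scored at hatching, so the rescuing protein did its work in the embryo. At that stage, pgp-12 reporters also appear in other tissues, as do glt-3 reporters. The rescue is consistent with cell autonomy, but if the scaffold works in a neighbor, my filter could discard its real partners. The extra expression is only a qualitative observation, so I cannot put a number on that risk.

I will first image our exact fragment in whole embryos throughout outgrowth. Then I will repeat the rescue with the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell, from the threefold stage onward. Failure could simply mean that it starts too late.

I can also tag the endogenous scaffold with ZF1 and drive ZIF-1 from that fragment. Native ZIF-1 destroys tagged proteins in early somatic cells, so I need tag-only, no-driver controls, plus zif-1(gk117) if the scaffold is required early.

Until either test supports the location, hits from other tissues stay on my shortlist.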